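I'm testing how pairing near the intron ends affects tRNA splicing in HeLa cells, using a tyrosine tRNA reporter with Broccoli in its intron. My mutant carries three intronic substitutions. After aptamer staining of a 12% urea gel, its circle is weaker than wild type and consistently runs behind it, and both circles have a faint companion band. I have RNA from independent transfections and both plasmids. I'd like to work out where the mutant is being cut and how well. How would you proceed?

Your most important experiment is sequencing the junctions. Converting the shift into nucleotides could invent a splicing defect, since circles can keep some structure in urea. A few substitutions can retard a correctly spliced circle, and the companion band need not represent a second splice site.

First, write down both expected circles, assuming the usual cuts. They will be equally long, but your substitutions lie inside the mutant circle and could refold it.

Second, reverse transcribe both RNAs and amplify with primers that point away from each other within the intron. Look for products spaced one circle length apart. These arise as the reverse transcriptase goes around repeatedly, and they support circularity.

Third, sequence the products and align them to the matching precursor. Extra exon bases or missing intron bases reveal changed boundaries. Identical junctions argue against that, however convincing the shift looks. Read several clones, or excise and analyze each band, because a bulk trace could hide your faint species.

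Fourth, measure efficiency as circle signal / (circle signal + precursor signal) within each lane, for each independent transfection. Normalize both species to a loading control too, since precursor decay would raise the fraction without better splicing.

Fifth, transcribe both precursors in vitro and run them on a gel. Image with the aptamer dye, then with a total RNA stain, and divide the first signal by the second. A lower ratio for the mutant suggests misfolded Broccoli, which would confound your efficiency estimate.

While you wait for reads, say only that the mutant runs more slowly and you don't yet know why. If the junctions match, state that you detected no change in splice sites, with conformation or modification as the leading, untested possibilities. Little is known about how common or large these shifts are, and some mutations really do move cuts, so check any further shifted mutant too.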